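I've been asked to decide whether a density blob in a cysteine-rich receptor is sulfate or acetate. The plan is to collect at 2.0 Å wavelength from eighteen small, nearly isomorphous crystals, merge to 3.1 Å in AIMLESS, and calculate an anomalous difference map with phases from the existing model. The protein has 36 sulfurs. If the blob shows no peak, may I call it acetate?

I would be arguing from the absence of a very slight difference between large, corrected numbers. Where leftover correction errors rival the effect, something real can vanish, and more repeats need not bring it back. All the sulfur together changes Friedel mates by only about 1%, so imperfect scaling could probably conceal one sulfate. I might build acetate because of my software.

Weak sulfur data can fail in SAD phasing after AIMLESS and succeed after phenix.scale_and_merge. I can't assume the same gain for one map peak, but the protein's own sulfurs let me check. Before interpreting the blob, I'll merge all eighteen unmerged, consistently indexed sets in that program, keeping Friedel mates separate, to get local scaling and anomalous weighting. Then I'll compare peaks at the known sulfurs in both maps. If those stay faint, an empty blob tells me nothing, and I'll need more long, low-dose sweeps. Only if similarly well-ordered sulfurs stand out clearly will I count a missing peak against sulfate.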